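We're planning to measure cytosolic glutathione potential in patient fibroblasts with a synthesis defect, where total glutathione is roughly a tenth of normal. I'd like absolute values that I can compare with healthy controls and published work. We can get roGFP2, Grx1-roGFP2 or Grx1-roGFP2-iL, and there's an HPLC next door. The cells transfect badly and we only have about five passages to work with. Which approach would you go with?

I'd use Grx1-roGFP2, delivered by lentivirus, and measure total glutathione by HPLC in parallel. A tenfold drop should shift the potential by roughly 30 to 60 mV from a typical -300 to -320 mV, which is probably still within its range. The fused Grx1 also helps it equilibrate when glutathione is scarce.

1. Transduce patient cells and two or three passage-matched control lines at the earliest passage, trying an MOI of 2 to 10 with 4 to 8 µg/mL polybrene. Freeze spare cells, skip cloning and image after three to five days.
2. Record 405/488 ratios at 37°C, then calibrate each dish with 0.5 to 1 mM diamide, a wash and 10 mM DTT.
3. Calculate oxidation with the 488 nm intensity correction, then convert using -290 mV at pH 7.0, since fusing Grx1 can lower the midpoint from the customary -280 mV. The exact offset is uncertain, so titrate purified fusion beside free roGFP2 if you can. Measure cytosolic pH with SNARF or similar, because 0.1 unit is worth 6 mV.
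4. Compare with published probe values only, recalculating those from the same construct with your midpoint. Report the midpoint and pH you used. HPLC potentials come out much more oxidized because lysates include GSSG from other compartments.

If patient cells are more than about 90% oxidized, switch to Grx1-roGFP2-iL, whose midpoint is near -240 mV, though it will be almost fully reduced in controls. With so few passages, I'd prepare both viruses now and rehearse on healthy cells depleted with 100 µM BSO for 24 to 48 hours.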